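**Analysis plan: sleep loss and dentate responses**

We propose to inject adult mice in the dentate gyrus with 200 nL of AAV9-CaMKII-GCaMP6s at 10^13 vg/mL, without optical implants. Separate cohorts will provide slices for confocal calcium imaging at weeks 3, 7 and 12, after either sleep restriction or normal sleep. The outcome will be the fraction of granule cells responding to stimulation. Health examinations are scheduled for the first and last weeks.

The dose must change before these cohorts can be compared. It causes generalized seizures that cluster at weeks 6–8 and then mostly subside, so both health examinations could look normal while the middle cohort is seizing and the last carries a seizure history. GCaMP6s also raises granule cell excitability, which bears directly on our outcome. GCaMP6f or fiftyfold dilution nearly eliminates seizures over twelve weeks in unimplanted adults. We will therefore inject 200 nL at 2 × 10^11 vg/mL, confirm usable responses, and compare sleep conditions within each time point.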